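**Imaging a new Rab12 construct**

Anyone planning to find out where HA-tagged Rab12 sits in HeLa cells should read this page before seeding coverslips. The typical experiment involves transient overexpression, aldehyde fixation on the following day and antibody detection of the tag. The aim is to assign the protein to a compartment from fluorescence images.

1. **Before fixing, apply 40 µg/mL digitonin in HEPES-acetate buffer for 5 minutes on ice, then wash.** Direct fixation gives haze, whichever end is tagged.
2. **Fix and co-stain a Golgi marker.** Washing yields a Golgi pattern, more likely by exposing resident Rab12 than by causing new binding or stripping other membranes. Experience differs among labs, so confirm the overlap.
3. **Fix a parallel coverslip directly.** It preserves what washing removes.
4. **Inspect its dimmest transfected cells.** If they agree, report Golgi localization. Otherwise, image live cells before deciding.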